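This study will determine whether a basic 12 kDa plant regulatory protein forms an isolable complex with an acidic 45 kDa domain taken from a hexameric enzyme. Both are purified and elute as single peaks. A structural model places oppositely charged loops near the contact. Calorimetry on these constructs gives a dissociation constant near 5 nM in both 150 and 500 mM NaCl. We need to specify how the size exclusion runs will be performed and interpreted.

The choice of buffer depends on whether salt weakens binding. When a pair relies on weak attraction between charged patches, screening and dilution on the column can separate it, and recovery may require as little as 5 mM NaCl. Here, however, the isolated constructs bind equally tightly at 150 and 500 mM. The complex tolerates salt, so we will use an ordinary buffer.

1. We will equilibrate the proteins and column in 20 mM HEPES, 150 mM NaCl, pH 7.2. This salt level helps limit adsorption and nonspecific association.

2. We will run each protein alone at the concentration used in the mixture.

3. We will combine 20 µM regulator with 10 µM enzyme domain, incubate on ice, and inspect for precipitate before injection.

4. We will analyze matching fractions from all three runs by SDS-PAGE.

We will report an isolable complex if the regulator shifts earlier and elutes with the enzyme domain. Any surplus regulator should appear at its usual position. We will not assign stoichiometry from elution volume alone, because shape also affects it.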